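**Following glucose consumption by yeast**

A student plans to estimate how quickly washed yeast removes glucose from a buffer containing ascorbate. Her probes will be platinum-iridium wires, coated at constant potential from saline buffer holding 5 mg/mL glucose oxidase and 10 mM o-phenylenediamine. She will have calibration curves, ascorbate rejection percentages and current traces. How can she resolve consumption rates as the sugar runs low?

Start with 300 mM monomer, because resolving small glucose changes requires a steep calibration. In buffer, expect 10 mM films to be about 50 times less sensitive, although both kinds block over 99% of ascorbate current. Blocking alone cannot guide the choice. Since results vary between laboratories, make several probes at each concentration, otherwise identically. Compare glucose slopes and the ratio of ascorbate current to glucose current, each at 1 mM. Measure the yeast with 300 mM probes if their slopes are clearly higher and ratios lower; otherwise retain the original recipe.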